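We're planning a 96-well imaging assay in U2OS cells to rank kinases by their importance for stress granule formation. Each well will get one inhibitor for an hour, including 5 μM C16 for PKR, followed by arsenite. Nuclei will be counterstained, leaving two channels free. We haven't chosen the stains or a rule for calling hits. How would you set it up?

Your ranking would let one compound speak for each target. Whatever else that compound does to the outcome gets added to the target's score.

Ion channel researchers face similar arithmetic when they link two cysteines with peroxide. It can also cut the current through a lone cysteine, possibly by irreversible oxidation, so the link seems more powerful than it is. On your plates, a drug that hinders assembly by another route would push an irrelevant kinase up the list.

C16 is a likely offender, although the evidence comes from rat kidney epithelial cells and needs confirming in yours. There, your dose and timing suppress granules almost completely with no fall in phospho-eIF2α. Knowing that arsenite uses HRI is therefore no guide. Both C16 and actinomycin D relocate nuclear HuR and TIA-1 to the cytoplasm, which may explain the suppression.

Give one channel to endogenous YB-1 for scoring granules and the other to HuR. Include drug-only wells, and flag any compound that lowers the per-cell nuclear-to-cytoplasmic HuR ratio relative to vehicle. Measure phospho-eIF2α on a duplicate plate, and rank a flagged compound's kinase only if genetic depletion reproduces the loss.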